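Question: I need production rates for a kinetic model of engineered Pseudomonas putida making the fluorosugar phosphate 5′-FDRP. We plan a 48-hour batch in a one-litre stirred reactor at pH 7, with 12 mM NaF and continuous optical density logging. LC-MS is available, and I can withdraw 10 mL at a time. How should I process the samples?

Best answer: Your rates concern the whole vessel, so be careful about which portion you keep. Once a fraction is dropped, movement into it looks like a fall in amount. In worm extracts, for instance, a protein can seem depleted simply because more of it sediments with the discarded debris. Drop your supernatant, and the model would mistake release for slow synthesis.

Charge notwithstanding, 5′-FDRP accumulates mostly outside fluoride-fed P. putida. A normal density trace can hide damaged membranes, though the exit route is unsettled. Sample before fluoride and at least at 2, 24 and 48 hours. Centrifuge, then assay supernatant, wash and pellet, with submicromolar calibration and pellet spikes. Convert each to concentration times volume divided by recovery, and fit the model to their sum.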